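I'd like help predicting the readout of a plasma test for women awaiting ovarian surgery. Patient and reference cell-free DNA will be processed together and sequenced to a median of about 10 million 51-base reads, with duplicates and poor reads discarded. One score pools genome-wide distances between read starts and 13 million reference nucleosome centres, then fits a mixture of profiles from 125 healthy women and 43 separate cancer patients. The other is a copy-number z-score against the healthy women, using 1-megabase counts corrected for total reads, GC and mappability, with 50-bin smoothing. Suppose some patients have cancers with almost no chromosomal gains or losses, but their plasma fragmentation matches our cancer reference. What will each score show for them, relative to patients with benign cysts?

You would expect these patients to have raised nucleosome scores but copy-number scores like those of women with benign cysts. The first score measures where DNA was cut, which requires no change in chromosome dosage. The second needs gains or losses, so even abundant DNA from a nearly diploid tumour barely moves it.

At roughly 0.15-fold coverage, variation in depth could undo this if sampling noise dominated either score. However, the nucleosome profile pools millions of read starts into one distribution, so even halving the reads leaves its shape well defined. For copy number, you have roughly 3,000 reads per megabase, giving about 2% counting noise before smoothing and 0.3% afterwards. Counts are also normalised for total reads, and samples are processed together, so ordinary depth variation should add a little scatter to both groups without systematically separating them.

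The expectation therefore holds. These cancers should score above benign cysts on the nucleosome measure, towards your cancer reference, while their copy-number z-scores largely overlap the benign range.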